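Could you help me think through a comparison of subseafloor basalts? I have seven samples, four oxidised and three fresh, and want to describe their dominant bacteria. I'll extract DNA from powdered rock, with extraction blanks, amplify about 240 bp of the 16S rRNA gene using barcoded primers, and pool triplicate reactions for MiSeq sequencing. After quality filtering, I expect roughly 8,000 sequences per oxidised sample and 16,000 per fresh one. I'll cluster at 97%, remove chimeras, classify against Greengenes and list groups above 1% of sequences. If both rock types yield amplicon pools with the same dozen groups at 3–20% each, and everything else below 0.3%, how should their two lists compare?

The main question is whether sequencing the fresh rocks twice as deeply could lengthen their list. Extra reads reveal more rare groups, so depth would matter for a comparison of total richness. Here, however, the criterion is a proportion, with a cutoff of 80 reads in an oxidised sample and 160 in a fresh one.

At 8,000 reads, a group at 3% should yield about 240 sequences, with a sampling standard deviation of roughly 15. It would have to fall about ten standard deviations to miss the list. A group at 0.3% should yield about 24 sequences, give or take 5, and would have to more than triple to qualify. At 16,000 reads, the corresponding counts are 480 and 48, and the margins are safer still. Unequal depth could affect groups lying close to 1%, but these pools contain none.

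Processing could also shift proportions, since clustering a short fragment at 97% can merge relatives and Greengenes may leave some groups without precise names. Changing the lists would require roughly threefold distortions or different grouping between rock types. That is unlikely when the same groups pass through one pipeline, with all samples clustered together and reported at the same taxonomic rank.

Reagent DNA deserves attention in low-biomass basalt because it can make different samples look alike. The extraction blanks address this, and any group prominent in them should be assessed before being called a rock inhabitant. This affects the interpretation of a shared group, but does not alter the comparison of the stated pools.

The two lists should therefore contain the same dozen groups, although their percentages and rank order may differ. Fresh samples will probably reveal more rare groups, all below the cutoff, and rarefying to equal depth is unnecessary for this comparison.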